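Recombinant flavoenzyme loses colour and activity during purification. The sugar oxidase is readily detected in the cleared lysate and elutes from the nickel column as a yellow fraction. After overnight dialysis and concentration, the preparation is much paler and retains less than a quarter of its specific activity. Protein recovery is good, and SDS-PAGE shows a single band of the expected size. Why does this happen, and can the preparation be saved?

The enzyme has most likely lost its flavin during dialysis, and it can often be rescued. Noncovalently bound FAD dissociates and is diluted away, leaving apoprotein that looks normal on a gel.

Incubate an aliquot with a five- to tenfold molar excess of FAD, typically 100 to 500 µM, in buffer near pH 7.5 with 10% glycerol. Keep it dark at 4 °C and assay after one hour and overnight, alongside an untreated aliquot and an FAD-only blank. The result helps distinguish three causes:

1. If activity returns, the problem is simple cofactor loss. Reconstitute the rest, spin it, and remove free FAD on a desalting column. Should activity fall again, keep about 10 µM FAD in the storage buffer.

2. If little returns, the apoprotein may have misfolded or aggregated, which size exclusion can help reveal. Recover any correctly sized yellow peak, but a fresh preparation is usually quicker than refolding.

3. If FAD does nothing and the flavin is still attached, it may be reduced or damaged. Many sugar oxidases bind FAD covalently, which shows as a fluorescent band under UV in an unstained SDS gel soaked in 10% acetic acid. Reduced flavin turns yellow again on aeration once any sugar or reductant is removed, whereas damage from light or peroxide requires fresh enzyme.

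For the next purification, add 10 to 20 µM FAD to the lysis and elution buffers and replace dialysis with immediate desalting. Work cold, shield the protein from light, and keep the pH about a unit away from its pI. Concentrate gently and flash-freeze small aliquots in 10% glycerol.

Follow specific activity and the A450/A280 ratio at each step, blanking against the matching buffer. If the concentrator filtrate is still available, check it under a UV lamp, since yellow-green fluorescence is quick evidence of escaped flavin.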